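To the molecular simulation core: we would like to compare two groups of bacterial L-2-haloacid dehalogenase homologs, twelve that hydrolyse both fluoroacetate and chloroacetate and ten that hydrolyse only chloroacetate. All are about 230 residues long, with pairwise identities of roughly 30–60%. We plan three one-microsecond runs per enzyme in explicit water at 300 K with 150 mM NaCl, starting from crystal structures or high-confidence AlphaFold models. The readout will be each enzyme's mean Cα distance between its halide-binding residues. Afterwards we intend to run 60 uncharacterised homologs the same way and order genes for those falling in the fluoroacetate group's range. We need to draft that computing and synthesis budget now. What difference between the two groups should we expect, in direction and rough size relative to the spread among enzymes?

The tempting expectation is a tighter pocket in the defluorinating enzymes. Fluoride's radius is about 0.5 Å smaller than chloride's, and breaking the strong carbon to fluorine bond requires close stabilisation of the departing ion. That gives me a plausible direction, but a scale of only tenths of an ångström.

Would that reach the proposed readout? The departing fluoride touches side-chain tips, such as an arginine guanidinium, an amide and aromatic ring edges. Their Cα atoms lie several ångströms away, so a rotamer change or substitution can tighten the pocket without moving the backbone, and the backbone can shift while preserving the contacts. Fluoride also needs those contacts at the transition state, which ordinary classical runs never visit. I would expect only part of the signal to survive.

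Sampling worries me less. Three microseconds should usually give a reasonable mean for a folded core, and confident AlphaFold models should have adequate backbones, although cap motions may add noise. But longer runs cannot remove real differences among enzymes. At 30 to 60% identity, core backbones typically differ by 1 to 1.5 Å. Active sites are better conserved, so I would assume a standard deviation near 0.3 to 0.5 Å for this distance, much of it unrelated to fluoroacetate.

With twelve and ten enzymes, the group difference will have a 95% uncertainty of about 0.9 standard deviations, and more if relatives cluster within groups. Even a significant difference could leave the fluoroacetate range covering many enzymes that only hydrolyse chloroacetate.

My forecast is that the fluoroacetate group will average slightly shorter, by roughly 0.1 to 0.3 Å or about half the standard deviation among enzymes, with broadly overlapping ranges. I am fairly confident of the overlap and only modestly confident of the direction. I would budget on this distance being too weak to select genes, and put the money for the 60 further simulations towards synthesising and assaying those homologs directly.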